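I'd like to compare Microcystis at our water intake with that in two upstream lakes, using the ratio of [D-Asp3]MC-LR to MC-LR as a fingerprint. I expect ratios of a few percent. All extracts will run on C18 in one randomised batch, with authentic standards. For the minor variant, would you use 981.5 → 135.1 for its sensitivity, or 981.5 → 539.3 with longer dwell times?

Day-to-day instrument variation would be most people's concern, but your single randomised batch deals with that. I'd look harder at the assumption that one peak contains one substance. Where related species arrive together and trigger the same detector, they get counted as the one you had in mind.

Microbiologists miscount plasmids this way. An opened circular plasmid can run on top of a linear one of similar length, and the band passes for a single plasmid until sequencing or specific probes reveal both.

Your numerator could be just such a mixture. MC-LR can come with isomers that lack a methyl on the Adda backbone, coelute with [D-Asp3]MC-LR and give the generic fragments. Retention and ion ratio can pass while the fingerprint reads high. We know little about how their abundance varies, so the error needn't cancel between lakes, and you could match the intake to the wrong source.

Take your second option and add 375.2 as qualifier. Together, those fragments place the missing methyl within residues 1–4, as expected for your analyte, and exclude the Adda variants. Check that [Dha7]MC-LR is resolved, because it gives 539.3 too; MC-LR marks its approximate position. Record the ions shifted by 14 Da, 553.3 and 361.2, along with 585.3, to detect the Adda variants. Compare fingerprints only where 539.3 and 375.2 yield consistent concentrations.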